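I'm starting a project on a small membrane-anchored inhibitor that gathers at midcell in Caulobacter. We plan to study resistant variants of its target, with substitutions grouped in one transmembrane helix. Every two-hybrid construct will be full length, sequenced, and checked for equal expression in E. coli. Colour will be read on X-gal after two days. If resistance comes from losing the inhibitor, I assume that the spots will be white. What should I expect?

Unequal production of the fusions is the familiar worry, and your expression check takes care of it.

Your prediction, though, assumes that a transplanted pair of proteins reports faithfully on their meeting at home. That kind of signal can outlast the association it is meant to track. It can happen with a Bacillus division inhibitor and its target, and the reason hasn't been identified.

You have the same arrangement of an anchored inhibitor, a visible site and changes clustered in a helix. So your spots might stay blue even if midcell recruitment is gone, and you would credit the target with tolerating an inhibitor it never sees. For Caulobacter this is only a suspicion. Activating mutations really do confer resistance in some systems, and I can't predict which kind you have.

Since unchanged full-length colour can conceal lost recruitment, settle it in Caulobacter itself. Replace the chromosomal target with each variant, and image fluorescent inhibitor with a second, independent division marker. Score the proportion of marked rings that contain inhibitor. If recruitment has failed, you should see intact rings and diffuse inhibitor, with the fusion undegraded and as abundant as in the parent. Then see whether any stable fragment, perhaps the membrane anchor, localizes alone. If one does, test it against both wild-type and resistant targets, with full-length inhibitor on the same plate, before proposing tolerance or activation.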